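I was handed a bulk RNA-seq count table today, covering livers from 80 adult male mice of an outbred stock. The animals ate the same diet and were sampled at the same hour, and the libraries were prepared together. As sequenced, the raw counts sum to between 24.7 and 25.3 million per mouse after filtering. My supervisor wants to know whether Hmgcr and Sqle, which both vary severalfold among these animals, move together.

The first thing to settle is how much library size varies, because that decides whether ordinary scaling will do. Here, 25.3 divided by 24.7 is about 1.02, so the largest library exceeds the smallest by roughly 2%.

I ask because many genes' counts do not grow in proportion to library size. A gene whose log count has slope b against the log scaling factor keeps slope b−1 after scaling. When libraries differ substantially, two genes with leftover trends in the same direction can look co-expressed, and opposing trends can conceal a real relationship. Neither a single plate nor a tidy PCA rules that out. With such data, I would correlate every normalized gene with log library size and correct gene by gene if far more than 5% fell outside ±2/√n.

That mechanism needs differences in library size to act on, and these mice supply almost none. Even a gene whose count ignored depth entirely would be shifted by only about 2% through division by the total. That cannot account for genes varying severalfold. These are also the totals as sequenced, so no earlier rescaling is masking a wider spread. A gene-wise correction has nothing useful to remove, and I will use the standard analysis.

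1. I will keep the existing low-count filter and confirm that both genes are well expressed.
2. I will calculate TMM factors and convert the counts to log2 counts per million with a small prior count.
3. I will review sample quality and the PCA for mislabelled or degraded samples.
4. I will plot Hmgcr against Sqle to see whether a few animals dominate the pattern.
5. I will report their Spearman correlation with a 95% interval from bootstrapping the mice.

I can then read that coefficient in the usual way, as a measure of co-expression in whole liver.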